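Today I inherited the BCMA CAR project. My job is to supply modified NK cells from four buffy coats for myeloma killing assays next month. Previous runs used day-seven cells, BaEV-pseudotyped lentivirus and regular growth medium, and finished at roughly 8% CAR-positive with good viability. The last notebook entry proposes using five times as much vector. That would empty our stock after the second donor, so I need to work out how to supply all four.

Five times the vector might only double my yield. The bigger lever is the medium, which sits near 0.8 cP when transduction works best around 3 cP. Correcting that could give me close to five times the CAR cells at today's dose. The envelope is already suitable, since NK cells are rich in BaEV receptors.

My first task is therefore to calibrate a 3% stock of roughly 56 kDa methylcellulose. I will run dilutions from 0.1% to 0.8% through a capillary viscometer at 37°C, looking for a flow time about 4.3 times that of water. That concentration must hold after everything is added, as either side of the optimum costs efficiency.

Each 200 µL well gets 100,000 cells, vector, polymer and 100 U/mL IL-2, followed by a warm wash at 24 hours. I see no reason to order enhancers, which would add nothing.

This rests on limited in vitro work, so I want unthickened wells from each donor alongside. Nine days later I will compare viable CAR-positive counts, then confirm myeloma killing.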